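How can a working assay overlook something that is really there?

In BioID, an enzyme attached to one protein marks nearby proteins with biotin. Being close is not sufficient, because the neighbour must also take the mark. Some barely do, perhaps for lack of exposed lysines.

In Dictyostelium amoebae, autophagy is often scored by the release of GFP from a reporter. With an RFP-GFP reporter in ammonium chloride, cleavage can leave the two colours joined, so active cells show no free GFP. Each signal carries a hidden condition.

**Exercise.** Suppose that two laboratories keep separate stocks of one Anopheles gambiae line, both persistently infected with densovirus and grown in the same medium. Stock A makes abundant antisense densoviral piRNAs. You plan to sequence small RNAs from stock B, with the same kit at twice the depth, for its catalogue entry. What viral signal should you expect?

**Solution.** These reads also carry a condition, since the host must generate them, and a positive that fails such a condition looks negative. Infection corresponds to proximity or autophagy, and viral small RNA to the biotin mark or free GFP. The mechanisms differ, but the error runs the same way: B could be catalogued as clean.

You cannot count on any viral signal. An infected stock may give essentially no densoviral small RNAs even when another of the same line gives many. The frequency is unknown, and extra depth cannot recover molecules that are never made. Base B's infection entry on its own RT-PCR, using random-primed cDNA, two viral amplicons and a host control. Enter the small RNA response separately, since a blank library alone leaves infection undetermined.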